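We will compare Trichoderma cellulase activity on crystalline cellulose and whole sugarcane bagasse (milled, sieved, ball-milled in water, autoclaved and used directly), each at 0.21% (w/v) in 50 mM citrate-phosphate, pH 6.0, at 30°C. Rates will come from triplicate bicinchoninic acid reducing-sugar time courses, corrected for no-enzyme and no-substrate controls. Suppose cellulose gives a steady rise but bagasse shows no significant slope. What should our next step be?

The steady rise on cellulose shows that the enzyme is active and the assay works in this buffer. A flat bagasse trace could mean that lignin blocks or binds the enzyme, but only if we could have detected sugar release in that suspension.

Bicinchoninic acid reports copper reduction, which lignin, soluble phenolics, protein and existing sugars can all cause. Our bagasse is used unwashed, so everything released by milling and autoclaving enters the assay. At 2.1 mg/mL, it supplies roughly 0.4 to 0.5 mg/mL of lignin. If just 1% of the bagasse reacted like glucose, it would contribute roughly 120 μM, around the top of the assay's usual range before dilution. Crystalline cellulose carries far less background.

The no-enzyme control subtracts the average colour, but it cannot remove the scatter or recover a signal from saturated readings. Diluting would shrink the enzyme's signal too. Real hydrolysis could therefore easily give no significant slope, and we should not read this result as resistance to digestion.

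Our next step is to inspect the raw absorbances of the bagasse blanks and spike them with glucose at the level released from cellulose. If the blanks are high or the spike is poorly resolved, as seems likely, we will repeat both time courses with a readout less affected by phenolics, preferably chromatographic measurement of glucose, cellobiose and xylose in the supernatants, before comparing activities.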